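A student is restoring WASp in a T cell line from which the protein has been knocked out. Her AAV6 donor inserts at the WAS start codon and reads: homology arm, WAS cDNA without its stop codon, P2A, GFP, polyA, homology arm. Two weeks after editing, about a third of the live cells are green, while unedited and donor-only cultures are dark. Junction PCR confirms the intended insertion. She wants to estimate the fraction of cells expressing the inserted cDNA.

A cell turns green when some promoter transcribes GFP. If GFP has its own promoter, it can shine while the upstream cDNA stays silent, even with a polyA between them. Green cells then show only that the donor is present.

Her donor contains no promoter. The native promoter drives one transcript, and ribosomes must translate WASp before reaching P2A and GFP. Green therefore implies cDNA translation, so the expressing fraction equals the GFP-positive fraction minus background. She can report about one third and proceed with her routine protein and functional assays.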